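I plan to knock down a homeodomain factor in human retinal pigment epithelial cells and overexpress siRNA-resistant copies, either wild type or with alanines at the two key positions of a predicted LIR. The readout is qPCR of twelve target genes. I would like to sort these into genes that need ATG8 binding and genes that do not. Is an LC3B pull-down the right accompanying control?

You need more than LC3B. The equivalent mutant of LMX1B, overexpressed in human cells, looks impaired against LC3B but keeps roughly normal transcriptional activity and binding to four other paralogs. Rescue by such a construct cannot show ATG8 independence.

Make a second mutant lacking ten residues, from one before the aromatic residue to eight after it. Compare both with wild type against LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 and GABARAP-L2. Start sorting genes only with a mutant that binds far less to every paralog your wild type recognizes.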